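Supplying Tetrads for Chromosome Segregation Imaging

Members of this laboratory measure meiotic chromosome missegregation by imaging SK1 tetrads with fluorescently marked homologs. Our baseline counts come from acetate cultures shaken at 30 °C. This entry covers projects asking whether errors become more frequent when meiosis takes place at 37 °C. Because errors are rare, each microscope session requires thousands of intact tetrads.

1. Pour plates containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. This choice matters most, because at 37 °C most SK1 cells sporulate on agar and few do in flasks. Reducing or pulsing the heat would change the question.
2. Grow at least three colonies overnight at 30 °C, each in 5 mL YPD, to provide independent replicates.
3. Spin gently for two minutes, replace the broth with 450 µL sterile water and spread 150 µL per plate. This limits nutrient carryover.
4. Incubate for ten days, since shorter times are unverified. Make a new 30 °C baseline on plates so that only temperature differs.
5. Scrape a quarter lawn into 1 mL water and image within three days. Skip digestion, which separates sister spores.
6. Count 200 or more cells twice, then divide your tetrad target by the four-spored fraction of all cells to size the session. Including incomplete asci would overstate your supply.
7. Dissect about 24 tetrads per condition, because imaging cannot establish viability.
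8. Pilot any other background on agar and in liquid, because many fail at 37 °C even on plates.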